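See a glowing neuron in a G42 reporter mouse, and you might write down "fast-spiking" before recording anything. In neocortex, you'd be right. Move to piriform cortex, which handles smell, and the same line labels a different population, with broad spikes and slower, adapting firing.

Now take a legume root. Botanists cut open its nodules and read a pink centre as evidence of symbiotic bacteria. But chickpeas given the hormone cytokinin can grow uninfected nodules that turn pink as well, through a pigment nobody has identified. In brain and root alike, a sign that was dependable in one setting picks out something else in another.

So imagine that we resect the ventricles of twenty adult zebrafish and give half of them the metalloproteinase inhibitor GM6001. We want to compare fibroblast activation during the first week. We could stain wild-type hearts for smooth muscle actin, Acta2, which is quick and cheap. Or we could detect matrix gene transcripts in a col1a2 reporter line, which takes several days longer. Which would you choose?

Ask what the quick option takes on trust. It carries a badge of identity from mammals into fish, where we have no guarantee about who wears it. Acta2 is our pink centre, and the inhibitor is our cytokinin. Under the drug, more interstitial cells stain, yet they lack the col1a2 fibroblast reporter. We'd announce myofibroblast conversion, and the later scar would seem to confirm it. Those cells might be endocardial, but that's unproven.

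And here is something no chickpea could tell you. During normal regeneration, these fibroblasts activate without detectably turning up acta2. So Acta2 counts can't stand for activation in this model, even if you soften the name to "myofibroblast-like". Take the slower option. Add fli1a to exclude endocardium, which also transcribes col1a2. Then count fibroblasts and measure postnb and fn1a/b inside them, comparing uninjured hearts with drug and vehicle hearts at three and seven days.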